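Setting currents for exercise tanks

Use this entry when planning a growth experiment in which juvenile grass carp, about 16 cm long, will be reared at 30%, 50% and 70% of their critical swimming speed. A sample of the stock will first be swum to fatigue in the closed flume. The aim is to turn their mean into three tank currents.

A baseline taken in a snug section will make every tank slower than its label claims. These fish reach nearly a quarter less speed when they fill 9% of the section than when they fill 2%, so an uncorrected "70%" treatment would be nearer 55% of the roomier value.

1. Calculate frontal area as π × body depth × body width / 4. You need this because tail clearance and the customary 10% limit do not prevent the loss.
2. Divide by 0.02 to choose the section area. This step matters most, since the Bell–Terhune correction makes up only about a fifth of the difference.
3. Provide six body lengths of straightened, calibrated flow, because a short section could also lower the baseline.
4. If you must economize, try a section below 5%, which is a cautious guess at a workable size. Randomize size-matched fish between it and a 2% section under identical conditions. Adopt it only if the confidence interval on corrected speeds rules out a gap that would alter your settings.
5. Multiply the accepted mean by 0.3, 0.5 and 0.7, and set the tanks to those currents.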